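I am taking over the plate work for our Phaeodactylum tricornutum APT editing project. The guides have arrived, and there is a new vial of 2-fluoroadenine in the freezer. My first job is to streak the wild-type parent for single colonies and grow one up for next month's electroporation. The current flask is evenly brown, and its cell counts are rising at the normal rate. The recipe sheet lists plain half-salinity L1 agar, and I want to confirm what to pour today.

The medium does need special attention at one stage of a project like this. When freshly edited APT knockouts are selected on 10 µM 2-fluoroadenine, leaving out adenine sacrifices a good share of them, so those plates get 5 µg/ml.

Does that apply today? The cells I am streaking are the wild-type parent. They have not been edited, and they will not be exposed to the drug, so there are no knockouts whose recovery I could improve. Adenine at that concentration would only harm the culture that I need to be healthy next month.

The sheet is therefore right. I will pour plain half-salinity L1 agar, streak from the flask, and incubate under our normal light and temperature. Once colonies are large enough, I will move a well-isolated one into our usual liquid medium, look for contamination under the microscope, and follow its growth by cell counts. The vial can stay in the freezer until there are edited cells to select.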